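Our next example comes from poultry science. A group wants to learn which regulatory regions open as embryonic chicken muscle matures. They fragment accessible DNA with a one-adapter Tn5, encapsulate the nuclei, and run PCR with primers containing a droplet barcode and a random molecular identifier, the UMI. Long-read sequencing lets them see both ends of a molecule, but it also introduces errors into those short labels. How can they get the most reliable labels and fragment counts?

Happily, most reads labeled at both ends contain a spare copy of their UMI. Picture one strand bending until its complementary adapters meet. An unlabeled 3′ end can now copy the label on the 5′ end. We infer this mechanism from the reads, and it explains why assuming independent UMIs would make you condemn perfectly normal molecules.

To use the spare, reverse-complement one label and correct the droplet barcodes against each other, setting aside hopeless conflicts. Calculate the edit distance between the UMIs. Accept small differences, using a limit that rarely passes UMIs shuffled within a cell. For accepted pairs, resolve disagreements between the copies, for instance by favoring the higher-quality base. Leave distant pairs unmerged, because two primers made those. Retain both kinds, along with reads labeled once, and identify duplicates from the barcode and insertion positions.

Anticipate around four matching pairs in five. That estimate comes only from mammalian material on one instrument, so read the chicken value off your own distance histogram.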